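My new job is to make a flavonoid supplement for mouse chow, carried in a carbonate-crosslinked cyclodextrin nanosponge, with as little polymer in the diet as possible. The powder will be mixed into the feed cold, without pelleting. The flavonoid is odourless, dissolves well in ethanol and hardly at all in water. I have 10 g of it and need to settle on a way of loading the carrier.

Heat damage is what everyone asks about with feed additives, but cold mixing removes that risk. I'm more struck by having a guest that won't dissolve in the liquid I'd instinctively choose for binding it. Solids that soak up molecules probably draw only on the dissolved pool, so a tiny pool can outweigh a strong attraction. Using water and freeze-drying the supernatant would likely leave my nanosponge mostly empty, and the mice eating needless polymer.

Full dissolution looks the better bet, as ethanol loading with filtration can be about ten times as effective. That comes from just one drug, so I'll pilot it beside water and 50% ethanol, filtering all three. If a scrap of polymer survives absolute ethanol without dissolving or going tacky, I'll use 100 mg flavonoid and 50 mg carrier per 10 mL. After 48 hours' stirring away from light and three days drying the solids at 25 °C, I'll extract them and scale up the richest.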